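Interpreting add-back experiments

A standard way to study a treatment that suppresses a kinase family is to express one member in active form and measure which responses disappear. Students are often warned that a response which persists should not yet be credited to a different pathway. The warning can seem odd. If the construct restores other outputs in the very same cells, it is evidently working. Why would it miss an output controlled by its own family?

It can miss one because members of a family can do different jobs. The treatment suppresses them all, and the construct replaces only one. In cultured pancreatic cancer stem-like cells, Sox2 and E-cadherin depend mainly on JNK1, whereas survivin depends mainly on JNK2. Active JNK1 blocks dexamethasone's effect on stemness markers there, and survivin still falls. In other cells, animal tumors or other kinase families, treat such a division as a possible explanation to test.

The decisive step is to knock down each isoform separately, alongside a nontargeting siRNA. Immunoblot the rescued outputs, the unrescued output and the isoforms themselves. The isoform bands show whether depletion was selective, and the others show which member each output mainly needs. When an output follows neither isoform, try a double knockdown.

Next, deplete the shared upstream regulators, with and without treatment. For dexamethasone, use two siRNAs each against the glucocorticoid receptor and the phosphatase MKP-1. Add 1 μM dexamethasone 24 hours after transfection and treat for 6 days, repeating the transfection 4 days after the first. In the pancreatic cells, either knockdown weakens the fall in survivin.

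Then inhibit the whole family without the treatment. For JNK, give separate cultures 20 μM SP600125 or 7.5 μM AS602801 for 6 days, testing both because kinase inhibitors can have off-target effects. Each lowers survivin in these cells.

These steps identify what an output needs, which does not prove how the treatment changes it. MKP-1 also dephosphorylates ERK and p38, so JNK2 could maintain resting survivin while dexamethasone lowers it through one of those kinases.

After a partial rescue, therefore, accept the result for the outputs it restores and keep the remaining output as a candidate target of the same family. Run the knockdowns, and when that output follows a second isoform, try that isoform in active form during treatment first.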